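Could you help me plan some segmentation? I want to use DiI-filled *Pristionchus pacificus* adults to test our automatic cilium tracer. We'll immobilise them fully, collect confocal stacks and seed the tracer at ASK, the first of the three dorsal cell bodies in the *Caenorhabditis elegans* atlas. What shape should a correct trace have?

Motion blur is the usual worry, but your animals will be immobilised. I would look instead at the name, which rests on a stain characterised in another species. Labels can pick up new cells in new settings, as when a mouse genetic tool for vessel lining also marks nerve sheaths in skin. If DiI does so here, you will expect ASK's single cilium and reject a correct, forked trace.

Your trio is most likely ADF, ASK, ADL, although it looks like ASK, ADL, ASI. Dye uptake has probably changed between homologs. First identify the posterior cell as ADL by its axon, which avoids the amphid commissure and branches after entering the nerve ring laterally. Then count forward two cells. From that seed, expect a bulbous base roughly 14 µm behind the nose tip, with two cilia running forward, sometimes bundled tightly enough to look single.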